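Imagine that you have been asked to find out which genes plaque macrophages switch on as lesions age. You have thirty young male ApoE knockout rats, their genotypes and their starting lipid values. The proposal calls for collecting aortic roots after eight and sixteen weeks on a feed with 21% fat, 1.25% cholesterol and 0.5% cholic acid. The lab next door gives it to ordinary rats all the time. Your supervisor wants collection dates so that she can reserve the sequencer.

Change the feed before you promise any dates. That is a Paigen diet, and it can kill every one of your knockouts in the first two weeks, leaving nothing to sequence at week eight. Without ApoE, they probably suffer an acute lipid overload, and they appear to die of pulmonary edema. ApoE2 rats are vulnerable too. The rats next door can clear the load, so their months of good health tell you nothing.

First, ask whether chow will do. It gives knockouts mild root lesions by about six months of age, and you could set your collections accordingly.

Second, if you need more tissue, consider a version with 15% fat or a Western diet without cholate. Fat is the suspect, but no safe level is known, and easing animals onto a diet is no guarantee.

Third, try your candidate in a few knockouts for four weeks or longer while the others stay on chow. Watch breathing and activity at least twice a day from the outset. Draw lipids beforehand, near day five and every week. If they keep shooting up, stop the diet. If a rat struggles to breathe, euthanize it. Don't wait for weight loss or abnormal liver tests, because death may come first.

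Fourth, necropsy any casualty promptly. Examine lungs, right ventricle, aorta and kidneys, using Oil Red O on frozen sections because paraffin processing removes fat. Edema or emboli rule that feed out.

Finally, retain chow-fed knockouts to show that the diet adds disease. Take ten sections through the valve, roughly 180 µm apart, and average 100 × stained plaque area / root area for each rat. Neighboring sections can supply your RNA.

This warning rests on limited evidence in Sprague Dawley males, and results elsewhere are mixed. Let your pilot check your own line, and keep watching afterward, since deaths can come later.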